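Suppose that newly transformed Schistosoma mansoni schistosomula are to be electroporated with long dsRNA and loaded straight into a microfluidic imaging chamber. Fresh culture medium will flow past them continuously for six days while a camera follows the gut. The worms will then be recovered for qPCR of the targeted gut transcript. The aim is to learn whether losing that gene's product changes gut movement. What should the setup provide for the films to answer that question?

Put the dsRNA in the medium that flows through the chamber. The reason follows from how the final measurement arises.

The fraction of transcript remaining is the normalised day-six level in treated worms divided by that in irrelevant-dsRNA controls. It reflects both the pulse and any exposure afterwards. With a pulse and an immediate wash, that fraction stays near one for gut genes. With six days in dsRNA and no pulse, it falls below a quarter. Combining the two gives no evident improvement. Strong knockdown therefore rests on the continuing exposure.

Perfusion with fresh medium is a wash, so the planned films could show normal movement merely because the gene is still expressed. Omit the pulse and recirculate Basch Medium 169 with 5% serum and 30 µg/ml long dsRNA for six days, using a separate circuit for controls.

Laboratories get differing results, so compare this with the original protocol in your chamber, by qPCR in two batches. If it silences sufficiently and at least as well, film under recirculation.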